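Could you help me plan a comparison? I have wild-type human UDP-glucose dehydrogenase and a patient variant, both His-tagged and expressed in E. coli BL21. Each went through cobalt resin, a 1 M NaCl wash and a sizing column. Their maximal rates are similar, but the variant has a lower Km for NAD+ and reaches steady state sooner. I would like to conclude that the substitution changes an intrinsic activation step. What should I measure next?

This enzyme emerges from E. coli holding UDP-4-keto-xylose, an inhibitor that survives your purification, delays steady state and raises apparent Km. Your proteins may simply carry different amounts.

Rebind each to cobalt and flush with 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, without glycerol, until absorbance at 260 nm settles to baseline. Test the variant's pH tolerance beforehand. Elute with imidazole and dialyze. Boil and spin a concentrated sample of each, and keep washing if the supernatant shows a 262 nm peak. Then repeat the kinetics and interpret only the differences that remain.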